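"These proteins do not bind" is the hasty reading when trimers of the synaptic scaffold gephyrin and its partner collybistin leave a sizing column separately. Yet larger gephyrin oligomers, or added brain lipids, allow a complex to form, probably by favouring a gephyrin self-contact that trimers suppress.

An equally hasty reader would judge a malaria antibody by the dose needed to make white cells swallow beads bearing the parasite's coat protein. Live parasites can require far less, possibly because their closely packed coat clusters antibodies better, although handling also differs.

The mechanisms need not be alike, but each simplified test omits native organisation and underestimates an interaction.

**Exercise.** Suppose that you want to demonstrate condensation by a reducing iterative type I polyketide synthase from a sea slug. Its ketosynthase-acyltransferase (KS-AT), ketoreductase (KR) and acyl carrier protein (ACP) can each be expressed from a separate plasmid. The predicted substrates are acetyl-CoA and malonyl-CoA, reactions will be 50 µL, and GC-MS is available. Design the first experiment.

**Solution.** The organisation omitted here is the continuous chain that holds the ACP near the KS, the counterpart of the large oligomer or the packed coat. Without it, a competent KS might be scored as inactive.

This is only a suspicion for the slug, but it has a precedent in a bird synthase, whose excised ACP is loaded normally yet supports no detectable condensation. Unlike the cases above, it can be rescued without rebuilding anything. *E. coli* ACP works where revised boundaries and conditions fail, possibly because such type II carriers evolved as free proteins.

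Set up native and *E. coli* holo-ACP side by side at 100 µM, verifying loading and KS priming by mass spectrometry. Add 5 µM each of KS-AT and KR, 50 µM of each substrate and 4 mM NADPH, with no-KS controls. After three hours at room temperature, hydrolyse, acidify, extract and silylate to detect 3-hydroxybutyrate. Success with only the bacterial carrier points to the excised ACP. Failure with both is inconclusive, so suspect the KS fragment and try the intact synthase.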